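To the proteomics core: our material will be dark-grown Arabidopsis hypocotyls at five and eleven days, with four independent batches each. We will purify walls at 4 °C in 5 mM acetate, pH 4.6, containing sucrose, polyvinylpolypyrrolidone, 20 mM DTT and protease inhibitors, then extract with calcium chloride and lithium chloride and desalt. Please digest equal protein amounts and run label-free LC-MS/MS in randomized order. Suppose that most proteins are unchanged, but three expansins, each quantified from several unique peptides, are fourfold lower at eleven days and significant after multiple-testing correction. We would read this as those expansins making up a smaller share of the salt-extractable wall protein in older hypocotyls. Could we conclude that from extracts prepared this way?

Your claim is about a share of the salt-extractable protein, so what could hurt it is something in the preparation that removes expansins more at one age than the other. The DTT catches my eye first, because expansins contain disulfides and 20 mM is plenty. But reduction needs the thiolate, and at pH 4.6, more than four units below DTT's first pKa, only a few molecules in a hundred thousand are in that form. At 4 °C, I'd expect slow attack on folded proteins, and the same expansins meet the same treatment at both ages.

Then there's the acetate, which holds the walls at a pH where expansins are active. They loosen walls without being consumed, though, and the low ionic strength favours keeping them bound. It also lets some cytoplasmic proteins stick, but if extra contamination diluted the older extracts fourfold, the other wall proteins would fall too, and most of your proteins are unchanged. Sucrose is uncharged, so it shouldn't displace proteins held by charge.

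What about the PVPP? It could carry off some protein along with phenolics, and older hypocotyls may contain more of those. Yet by removing phenolics it mainly protects proteins, while the cold, acid and DTT restrain the oxidation that would cross-link them. Losses severe enough to take three quarters of these expansins should disturb many other proteins as well.

Calcium does more than elute, since it also cross-links pectin, and older walls may hold their proteins differently. Lithium chloride gives you a second extraction, but some expansin could still stay behind. That would matter if you were claiming a fall in total wall expansin. Protein that resists these salts, however, lies outside the fraction you've named.

Finally, the inhibitors and salts could hamper trypsin, but desalting removes the small molecules, and poor digestion would show up broadly. An inhibitor might modify the odd peptide, which wouldn't explain several unique peptides falling in each of three proteins. Independent batches and randomized runs cover preparation scatter and instrument drift.

So yes, that result would support those three expansins making up a smaller share of the salt-extractable wall protein at eleven days. Prepare the extracts as planned.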